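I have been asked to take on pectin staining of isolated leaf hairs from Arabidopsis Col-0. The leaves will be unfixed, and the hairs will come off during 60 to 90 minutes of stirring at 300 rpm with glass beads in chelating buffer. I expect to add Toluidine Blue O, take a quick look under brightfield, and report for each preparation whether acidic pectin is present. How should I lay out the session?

I should allow at least an hour in the dye, using 20 µL of suspension plus 20 µL of stain, kept dark. A look at five minutes would mislead me. By then, most vortexed Col-0 hairs have gone pink-purple, but most stirred ones remain pale despite containing pectin. Given an hour, the stirred ones colour too. A somewhat shorter wait might suffice, but I have no firm basis for choosing one. I will give every preparation the same release and the same full hour before I report on its pectin.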